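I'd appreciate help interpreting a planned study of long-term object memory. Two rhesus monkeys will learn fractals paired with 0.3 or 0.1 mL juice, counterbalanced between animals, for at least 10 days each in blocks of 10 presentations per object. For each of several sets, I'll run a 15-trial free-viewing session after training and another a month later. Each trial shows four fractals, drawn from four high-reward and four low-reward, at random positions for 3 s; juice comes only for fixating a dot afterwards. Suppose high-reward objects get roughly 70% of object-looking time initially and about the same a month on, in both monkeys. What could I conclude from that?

With equal numbers of high- and low-reward objects in the pool and random positions, indifference predicts about 50% of looking time, so 70% is a substantial bias. Some fractals could simply be more eye-catching, but your counterbalancing deals with that. A shared visual preference would favour high-reward objects in one monkey and low-reward objects in the other, and individual tastes are unlikely to match the assignments across several sets in both.

I would also consider whether testing teaches the preference afresh. Juice follows fixation of the dot regardless of which fractal was viewed, so the test supplies no information about object value. The first session might instead weaken the association, but each object appears only seven or eight times, against at least 100 training presentations. Any extinction should be small, and it would work against the persistence you describe.

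Provided the sets aren't retrained in the interval, you could conclude that these two monkeys learned object-reward associations that bias gaze even when looking earns nothing, and retained them for at least a month with little apparent loss. Because both classes were equally familiar, the bias reflects reward history beyond simple recognition. Short sessions could hide a modest decline, so report the change across sets with its uncertainty, but the result would be good evidence of long-term object value memory.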